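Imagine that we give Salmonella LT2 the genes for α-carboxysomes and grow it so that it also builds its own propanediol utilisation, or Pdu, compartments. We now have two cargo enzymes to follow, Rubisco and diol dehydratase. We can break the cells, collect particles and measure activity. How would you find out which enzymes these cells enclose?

You might purify once, but then your choice of protocol decides your answer. Choose the carboxysome method and you detect only Rubisco activity. Choose the Pdu method and you detect only the dehydratase. Either way you see handsome polyhedra of similar size, and you find carboxysome shell proteins, so nothing seems to be missing. Most likely, each method selects a different population of particles. So take two batches of cells, give each one of the standard methods, unaltered, and test both products for both enzymes at equal protein.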